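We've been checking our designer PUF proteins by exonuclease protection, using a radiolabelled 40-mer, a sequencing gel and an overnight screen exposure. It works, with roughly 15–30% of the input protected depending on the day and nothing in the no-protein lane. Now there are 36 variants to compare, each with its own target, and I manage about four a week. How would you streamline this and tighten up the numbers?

I'd move the comparison to fluorescence anisotropy in a plate and keep exonuclease protection for confirming six to eight variants. Anisotropy gives you a Kd from a whole titration, whereas a single protected fraction mixes occupancy, off-rate and that day's enzyme activity.

Order each target as a roughly 15-mer with 5′ fluorescein and identical short flanks. In black, low-binding 384-well plates, use 20 µl wells containing 1 to 2 nM RNA and twelve threefold protein dilutions from about 1 µM, in your usual buffer with 0.01% Tween 20 and 0.1 mg/ml BSA. Read at one hour and again at two to check equilibration. All 36 in duplicate fit on three plates. PUFs can bind tightly, so fit with the quadratic equation and treat any Kd below the probe concentration as an upper limit. An unlabelled RNA chase will separate those variants by off-rate, which may also predict protection better. Pilot three variants you've already measured before ordering everything.

If protection itself is the property you need, keep the assay but use 5′ fluorescent 40-mers and 15% urea minigels, scanned wet. You only need to separate full-length from protected RNA, so the sequencing gel and exposure can go, and a dozen variants a day becomes realistic. Give every substrate the same 3′ tail, assuming a 3′ exonuclease, or move the dye to the 3′ end for a 5′ enzyme.

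To tighten those numbers, use single-use aliquots of one enzyme lot, saturating protein, a thermocycler and a multichannel pipette for starts and stops. Quench directly in formamide and EDTA containing a labelled loading standard, and take three time points. Run the same reference PUF on every gel or plate, normalise to it, and repeat on three days.

Purification may then become the bottleneck, so make the proteins in parallel on magnetic beads or spin columns. Remake any surprisingly weak variant before rejecting it, because a poorly active prep looks just like a poor design.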